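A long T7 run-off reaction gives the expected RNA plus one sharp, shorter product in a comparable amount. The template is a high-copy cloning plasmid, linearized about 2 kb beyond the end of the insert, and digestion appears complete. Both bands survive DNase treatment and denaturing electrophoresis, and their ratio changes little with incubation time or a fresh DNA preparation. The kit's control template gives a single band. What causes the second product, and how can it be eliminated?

The likeliest cause is termination by T7 polymerase in the plasmid's replication origin. Cutting 2 kb beyond the insert means you also transcribe the backbone, and a pUC-type origin can stop roughly half of the polymerases, giving a sharp second band in a nearly fixed ratio. A terminator-like sequence is probably responsible, though the exact stop is uncertain and the effect may depend on orientation.

Linearize immediately after the insert with an enzyme that leaves blunt ends or 5' overhangs. If there is no suitable site, amplify just the promoter and insert with a proofreading polymerase and transcribe the purified product. This is also the quickest test, because you should now get one insert-length RNA. Your existing gel offers a clue too: the shorter band should match the distance from the promoter to a point within the origin. If you need the extra length, clone in more insert DNA so that the template still ends before the origin.

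If the shorter band is smaller than the insert, look for an internal hairpin and U tract, or a class II T7 termination signal, at the corresponding position. Disrupt it by mutation, using synonymous changes in a coding region. If the sequence must stay intact, try SP6 polymerase with its own promoter, although it can recognize the same signals, or gel-purify the full-length RNA.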